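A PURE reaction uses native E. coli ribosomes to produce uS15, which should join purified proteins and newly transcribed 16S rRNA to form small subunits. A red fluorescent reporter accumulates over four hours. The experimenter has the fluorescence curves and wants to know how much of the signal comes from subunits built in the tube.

Both populations can translate, so blank-corrected fluorescence is approximately F = A + L × W. Here A is new-subunit output, W is native output from a normal reporter, and L is fractional leak. Because A is small, F represents assembly only when L × W is much smaller. New subunits reading other messages adds no term.

Therefore, first measure L for a published orthogonal Shine–Dalgarno reporter: divide its native-only output by W. Labs differ, from undetectable to about 0.1. If it leaks, complementing both the standard strong site and its 16S partner can reach background, near 0.02. Verify that locally.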